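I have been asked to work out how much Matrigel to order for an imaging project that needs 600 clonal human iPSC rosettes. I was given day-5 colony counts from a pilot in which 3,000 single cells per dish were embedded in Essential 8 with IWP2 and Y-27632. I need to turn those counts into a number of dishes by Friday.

Scaling up these counts would probably make me order too much. E8 lacks albumin, and Y-27632 by itself leaves many sparsely embedded cells to die. I should redo the pilot with 1% serum albumin plus 10 µM Y-27632, keeping 2 µM IWP2 and dropping the albumin after 24 hours. That ought to roughly match 10% CloneR. Since other labs report mixed results, I'll run the old recipe and CloneR beside it in triplicate. Then I'll divide 600 by the mean rosettes per dish in the chosen medium and round up.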